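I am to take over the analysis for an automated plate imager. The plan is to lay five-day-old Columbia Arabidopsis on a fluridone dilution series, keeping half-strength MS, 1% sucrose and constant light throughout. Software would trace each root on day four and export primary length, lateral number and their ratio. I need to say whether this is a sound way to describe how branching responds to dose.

A quick curve from that export could label an active dose as having no effect on branching. Fluridone can add emerged laterals to the root that predates transfer while reducing them on later growth, and the software would sum the two. I would see a flat count, a shorter root and a higher ratio, and blame length. Tracing only new growth would lose the increase as well.

What I need most, then, is the position of every tip at transfer. The imager can keep that for me, provided I ask before the run starts.

First, I'll include mock-transferred plates with matched solvent, and put 800 nM in the series as a reasonable starting point. I won't assume every dose behaves alike.

Second, I'll have each tip marked on the plate and take an image straight away, so that the boundary can be carried onto later images.

Third, on day four I'll split each traced primary root at that boundary and assign each emerged lateral by where it joins. The export must contain a count and a length for each segment.

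Fourth, I'll plot the segments separately against dose, each relative to its own mock segment. A raised count in the older segment owes nothing to a shrinking denominator. A lowered count in the newer one may partly reflect slower growth, so its length belongs beside it.

Will anyone want to call a gain extra initiation? These images can't establish that, because existing primordia might just be emerging earlier. If that claim matters, I'll need 12 to 15 seedlings per treatment and counts on days four and seven. Controls catching up in the older segment would make me suspect faster emergence. I'd also need to count primordia in cleared roots.

I'll approve the plan once the starting tip positions and the split export are added.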